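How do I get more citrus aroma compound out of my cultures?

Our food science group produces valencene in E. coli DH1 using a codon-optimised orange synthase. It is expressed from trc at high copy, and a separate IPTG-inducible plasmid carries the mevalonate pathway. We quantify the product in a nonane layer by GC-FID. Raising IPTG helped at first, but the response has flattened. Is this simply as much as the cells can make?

Best answer: Put the synthase under T7 in DH1(DE3), since that directly tests whether the last enzyme is holding you back. Plain DH1 cannot transcribe from that promoter. Use a ColE1-type backbone for the synthase alone, and run the precursor genes gently from lacUV5 on medium-copy p15A.

Your plateau doesn't establish a ceiling. IPTG drives both plasmids, so it cannot selectively increase consumption of farnesyl diphosphate (FPP). Even an optimised gene can be underexpressed from trc, and the FPP left waiting slows its own production by inhibiting mevalonate kinase.

Keep your expectations modest. Bacterial enzymes can give roughly triple the product after this change, whereas a plant enzyme may give something nearer 20% extra. There are too few examples to make that a rule about origin. Find out with a trc control sharing the new host and precursor plasmid, and read valencene on days one, two and three.

Should nothing improve, measure FPP. A large pool suggests a poorly folded or sluggish synthase, while a small one suggests inadequate supply or excessive expression burden.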